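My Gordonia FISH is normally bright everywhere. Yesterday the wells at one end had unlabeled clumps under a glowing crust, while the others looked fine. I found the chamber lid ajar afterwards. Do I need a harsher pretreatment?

No, keep your pretreatment as it is. Those wells most likely dried out during hybridization because the lid was ajar. Evaporation concentrates the salt and probe into a fluorescent crust, and the cells underneath don't hybridize properly. Gordonia can be hard to permeabilize, but that wouldn't explain a crust at just one end, and the good wells show that your treatment worked. Going harsher risks losing cells and signal.

Repeat with a fresh slide from the same fixed sample. Line the chamber with tissue soaked in a couple of milliliters of hybridization buffer at the same formamide concentration, and let it warm up before the slide goes in. Cover each well fully, usually with about 10 µl, keep the slide level, and close the lid firmly. A screw-capped 50 ml tube lying on its side makes a dependable chamber if your box doesn't seal well.

When you open it, check that every well still has a liquid drop, then move the slide straight into prewarmed wash buffer, since warm drops dry quickly on the bench. If the same end dries again, look for a warped lid, a tilted shelf or airflow from the oven fan. Only if clumps stay dark in wells that remained wet would I look further, starting with gentler, thinner spreading of the sample.

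Leave yesterday's crusted wells out of any counts, because rewashing may remove the glow but won't restore the missing hybridization. The others are probably fine for a qualitative look if their controls were normal, but take numbers from the repeat, as even partial evaporation changes stringency.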